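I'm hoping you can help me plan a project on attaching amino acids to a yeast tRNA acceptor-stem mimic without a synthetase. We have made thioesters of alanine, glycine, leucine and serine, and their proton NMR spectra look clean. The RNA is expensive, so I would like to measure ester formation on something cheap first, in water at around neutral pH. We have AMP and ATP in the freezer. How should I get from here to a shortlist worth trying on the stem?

Order plain, unprotected adenosine, because the choice of acceptor matters most. AMP and ATP look closer to RNA, but both react far less readily and could make useful thioesters seem inactive. Your stem's last residue carries a singly charged phosphodiester, and diesters react much like nucleosides. The extra charge on AMP or ATP probably raises the 2′,3′-diol's pKa. Adenosine's free 5′-hydroxyl barely competes.

1. Mix 20 mM adenosine with 200 mM thioester in 0.5–1 M MES, pH 6.5, at room temperature. If it will not dissolve, use 2 mM adenosine. Leave the thioester's amine free, since N-acylation blocks transfer.
2. Set up a matching AMP tube. Results are mixed between laboratories, so check that the penalty holds in your hands.
3. Follow proton NMR for at least a day. From the H1′ integrals, calculate yield as (2′-ester + 3′-ester + bis-ester) divided by all nucleoside species. Expect roughly 20–25% for a simple alanine thioester. Going to pH 8–9 gains speed but costs yield, selectivity and ester stability.
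4. Repeat with 2′-deoxyadenosine and 2′,3′-dideoxyadenosine. Both should barely react if transfer depends on the diol.
5. Try the hits on your labelled RNA annealed to its complement. Pairing suppresses acylation of internal 2′-hydroxyls, which would inflate the apparent terminal charging of a single strand.
6. Separate the products on a cold denaturing gel near pH 5 to preserve the esters. Include a duplex whose labelled strand ends in a 3′-phosphate, which should give almost nothing.

Keep near ties on the shortlist, since close rankings may change on RNA and your stem's overhang can shift yields. If you later use enzymes, organic solvents or donors strong enough to acylate phosphates, first compare the nucleoside, a monoester and a diester against a short RNA.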